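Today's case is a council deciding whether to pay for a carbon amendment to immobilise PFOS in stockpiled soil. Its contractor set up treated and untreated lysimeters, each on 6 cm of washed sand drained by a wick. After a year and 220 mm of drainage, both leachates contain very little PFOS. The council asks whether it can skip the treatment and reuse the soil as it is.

Before answering, ask whether these lysimeters could have revealed a difference. PFOS collects at air-water interfaces, and drained sand is full of them. Both beds began clean, so both could deliver clean-looking water while receiving very different loads.

The drainage needed to cross a bed is D = L(θ + KA). L is thickness, θ is water content, K is the interfacial partition coefficient and A is interfacial area per volume. For dilute PFOS in drained coarse sand, try θ = 0.07, K = 0.15 cm and A = 43 cm⁻¹. That makes about 65 mm per centimetre, or 390 mm here. Only 220 mm has passed, so the bottles cannot justify skipping treatment.

Have the contractor extract each bed together with its pore water, then compare treatments on the PFOS in bed plus leachate. Our estimate is weakly supported and may be off severalfold, so also run PFOS and a conservative tracer through an identical bed at rainfall rates, keeping it unsaturated. Next time, omit the bed or keep D under about a tenth of the expected drainage.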